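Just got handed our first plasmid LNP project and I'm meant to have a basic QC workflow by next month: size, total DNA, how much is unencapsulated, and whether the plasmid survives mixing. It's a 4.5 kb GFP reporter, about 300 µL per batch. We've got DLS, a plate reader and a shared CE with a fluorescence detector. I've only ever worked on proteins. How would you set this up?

I'd use DLS for size, PicoGreen for total and free DNA, and an agarose gel for integrity. Together they need under 100 µL.

For DLS, dilute about 1:50 in PBS, expecting roughly 80 to 150 nm and a PDI below 0.2.

Run PicoGreen in TE with and without 0.5% Triton X-100, giving total and free DNA respectively. Make standards from your plasmid in both buffers, since Triton shifts the signal, and dilute samples below 1 µg/mL. Allow 10 minutes at 37 °C for lysis.

Run about 100 ng of Triton-released DNA on 0.8% agarose beside input and linearized plasmid. Loss of the supercoiled band indicates damage. Move to CE later if you need precise isoform percentages. If you also try CE for free DNA, start with a neutral coating, reversed polarity and gentle pressure, since plasmid can overlap the particles under normal polarity.

Keep some unmixed plasmid from every batch as your reference.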